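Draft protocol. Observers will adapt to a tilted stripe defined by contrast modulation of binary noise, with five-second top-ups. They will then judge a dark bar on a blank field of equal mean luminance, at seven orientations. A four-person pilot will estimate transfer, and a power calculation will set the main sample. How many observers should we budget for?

Comments. The calculation will inherit a change of scenery between adapting and testing. Such changes can reduce aftereffects, possibly because adaptation partly belongs to the context in which it arose. Removing the noise may therefore deflate your pilot estimate, inflating the sample or getting the project dropped.

Tilt aftereffects depend partly on shared backgrounds. Gray can conceal transfer from line-induced illusory contours, whose test bars belong among similar lines without offsets. Whether your stripe suffers likewise needs checking before you budget.

1. Put the bar on fresh, unmodulated noise with the adaptor's grain, average contrast and mean luminance.
2. Retain the blank field and add a dissimilar texture, both at that luminance.
3. Counterbalance adaptation blocks, and subtract a separate unadapted baseline for each background.
4. Compare backgrounds within observers, and set the sample from the matched shift and its variability.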